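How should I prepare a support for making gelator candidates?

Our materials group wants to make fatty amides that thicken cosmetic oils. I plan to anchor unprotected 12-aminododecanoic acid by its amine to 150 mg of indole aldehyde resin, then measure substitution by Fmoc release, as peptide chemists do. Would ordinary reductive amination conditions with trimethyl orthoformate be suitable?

Best answer: Use molecular sieves in acetic acid/methanol. The acid dissolves your amino acid, which THF and dichloromethane do poorly, and in this mixture sieves give about three times the substitution you get with orthoformate.

Combine the resin with 5 g of 3 Å sieves and 5 mL of anhydrous methanol. Add 2.43 mmol of amino acid dissolved in 7.5 mL of glacial acetic acid, and shake for 18 hours at 37 °C. Remove the sieves, then reduce with NaBH3CN, vented in a hood because hydrogen evolves and HCN can form. Wash away all dust before your assay.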